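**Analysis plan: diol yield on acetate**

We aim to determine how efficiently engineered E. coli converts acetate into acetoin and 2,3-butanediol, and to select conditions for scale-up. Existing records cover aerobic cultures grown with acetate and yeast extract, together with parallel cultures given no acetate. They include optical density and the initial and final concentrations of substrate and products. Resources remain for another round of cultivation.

The primary outcome will be net yield, defined as the difference in summed diols between cultures with and without acetate, divided by acetate consumed. Growth and gross titer will not determine selection, because yeast extract can sustain both with almost no conversion of acetate.

A difference near zero will trigger reformulation, since further analysis cannot recover product that was never made. The next round will use buffered mineral medium with trace metals, vitamins, 5 g/L acetate and a single starting addition of 0.88 g/L aspartate. Our lead host will lack ldhA and adhE, as these deletions can help despite aerobic conditions. Its parent will serve as the comparator.

Each host will also receive zero, half and double the aspartate dose, always with a matched acetate-free control. We will select the smallest dose that retains net production. Conversion will be considered supported if doubling aspartate leaves net production steady and diols keep accumulating after its depletion. Without isotope tracing, this attribution will remain indirect and will apply only to the strains tested.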